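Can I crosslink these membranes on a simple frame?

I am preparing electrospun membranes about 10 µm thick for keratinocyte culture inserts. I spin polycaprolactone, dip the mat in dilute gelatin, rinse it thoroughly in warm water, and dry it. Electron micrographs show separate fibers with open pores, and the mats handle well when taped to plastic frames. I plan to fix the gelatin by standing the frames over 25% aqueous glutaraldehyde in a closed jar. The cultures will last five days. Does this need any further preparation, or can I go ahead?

Your fibers are made of polycaprolactone, and the gelatin is only a thin adsorbed coating. That means your frames are enough, and you can go ahead.

Extra preparation matters when the fibers themselves are gelatin. The air above aqueous glutaraldehyde is very humid, so those fibers can swell and merge before crosslinking stabilizes them, even on a frame. In that case, it helps to spin them onto a thick mat of polyvinylpyrrolidone, which appears to take up the moisture and is later dissolved. Polycaprolactone absorbs very little water and holds its shape in humid air. Your mats have already been through a water rinse with their pores open, so a sacrificial layer would have nothing to protect.

Proceed in the usual way:

1. Set aside one untreated piece as an imaging reference.
2. In a fume hood, support the framed mats above the glutaraldehyde, with both faces exposed and clear of any splashes.
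3. Close the jar and leave it at room temperature. Ninety minutes is a reasonable starting exposure. Keep the jar size and mat area the same between batches.
4. Air the mats in the hood, clamp them into the inserts, and trim away the frames.
5. Disinfect with 70% ethanol, which also helps wet the pores, and rinse with sterile buffer.
6. Quench residual aldehyde in sterile 2 M glycine for four hours, because it would otherwise harm the cells.
7. Wash twice in buffered saline and equilibrate in medium before seeding.

For routine quality control, image a treated piece beside your reference. Also keep a spare in protein-free buffer at 37 °C for five days, then use a protein stain, with an uncoated mat as the blank, to confirm that the coating remains. Settle on the shortest exposure that keeps it in place.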